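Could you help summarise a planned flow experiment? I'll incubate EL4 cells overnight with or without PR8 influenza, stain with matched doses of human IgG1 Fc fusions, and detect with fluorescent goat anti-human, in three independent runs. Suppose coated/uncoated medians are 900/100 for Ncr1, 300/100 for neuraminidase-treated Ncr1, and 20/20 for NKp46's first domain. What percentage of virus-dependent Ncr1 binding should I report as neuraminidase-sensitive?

Let's first isolate the binding that the virus adds. Untreated Ncr1 gives 900 on coated cells and 100 on uncoated cells, so we have 800 virus-dependent units. Treated Ncr1 gives 300 minus 100, leaving 200. We have therefore lost 600 of the original 800. The background of 20 cancels in each subtraction, so we don't remove it again.

Could virus-coated cells simply capture more Fc fusion or detection antibody, perhaps through haemagglutinin binding their glycans? To matter, that would have to contribute a noticeable share of the 800 units. Our NKp46 first-domain control has the same Fc and secondary antibody, yet stays at 20 with or without virus, so we can set this aside.

We might also wonder whether neuraminidase treatment damages Ncr1 generally. If we had lost enough active protein to explain this drop, we would expect binding to the cells' own ligands to fall too. Instead, uncoated staining stays at 100, well above the control's 20. With matched doses, that supports a selective loss of sialic-acid-dependent binding to the virus.

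We should report that about 75% of virus-dependent Ncr1 binding, measured by median fluorescence at this dose, is neuraminidase-sensitive: 100 × (800 − 200)/800. We would calculate that within each of the three runs and give the mean and spread. The remaining 25% is residual binding under these treatment conditions and needn't be sialic-acid-independent, since digestion may be incomplete.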